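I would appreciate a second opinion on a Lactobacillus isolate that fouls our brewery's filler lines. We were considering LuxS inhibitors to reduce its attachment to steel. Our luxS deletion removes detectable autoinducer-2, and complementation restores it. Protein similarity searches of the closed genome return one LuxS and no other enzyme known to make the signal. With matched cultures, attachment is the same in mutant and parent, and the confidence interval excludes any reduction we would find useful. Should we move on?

Yes, you can set LuxS aside for this purpose. A knockout that depletes a product can mislead when another copy of the enzyme remains, because a copy contributing little to the total may control the behavior. That happens with the two PPK1 enzymes of Acinetobacter baumannii, where the minor polyphosphate contributor governs biofilm. Reports from different labs are mixed, so it is something to check in each genome.

Your search has already done that. The closed genome encodes one enzyme for the reaction, so the deletion removes everything a selective LuxS inhibitor would block. Proceed with the ordinary analysis.

1. Report the difference in attachment between mutant and parent with its confidence interval, alongside the smallest reduction you would consider useful.

2. Include the signal measurements and complementation as evidence that the deletion worked.

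3. Conclude that LuxS is a poor target for attachment to steel in this isolate under your conditions.

You have no need for further mutants, and can put the effort into your next candidate.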